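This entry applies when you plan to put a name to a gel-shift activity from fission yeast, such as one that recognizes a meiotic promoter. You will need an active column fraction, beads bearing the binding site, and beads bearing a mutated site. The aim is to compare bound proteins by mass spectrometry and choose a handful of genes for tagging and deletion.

Do not simply discard everything found on mutant beads. They can retain some of the real factor, and a single pull-down may give a long list with no obvious leader. The crossed procedure below is borrowed from the fly factor Elba, and it has to earn its extra round in yeast.

1. Adjust the fraction to 0.15 M KCl and 15 µg/mL poly(dI-dC), which limits nonspecific binding. Split it equally.

2. Load the experimental half on mutant beads and the control half on wild-type beads. Use about 60 µL per 6 mL, in consecutive 1 mL loads of one hour each. **Keep both supernatants.** Most of the factor stays in the experimental half, while much of it leaves the control.

3. Add the experimental supernatant to about 33 µL of fresh wild-type beads, and the control supernatant to the same amount of fresh mutant beads. This exchange matters most, because little factor is now available to contaminate the control. My own guess is that any shortening of the lists comes from sticky proteins staying on the first beads.

4. Wash in steps of rising salt and elute with 1 M KCl. Check by gel shift that the wild-type eluate is active and the control has little or no activity, since subtraction depends on this.

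5. Remove control proteins from the list and order the rest by spectral count. Many may survive subtraction, so the ranking tells you where to start.

6. Assay top candidates together and separately, because individual subunits may not bind. Verify the native complex by oligonucleotide competition and antibody supershift.

Before using a full preparation, rehearse steps 1 to 4 on an aliquot, with the same bead volume in each round. Elute the first-round beads as well to represent a single pass, and compare the four eluates by silver stain and gel shift. Choose crossing if it gives less background or a less active control with most wild-type activity intact. If it does not, run the preparation in one pass.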